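A test pitched for strong responses can make weak ones look absent. In fission yeast, phosphorylation of the kinase Chk1 appears as a slower band on a blot. A weakly phosphorylated mutant can lack that band, yet prove positive once the protein is enriched and probed with a phospho-specific antibody.

Similarly, stripes of a guidance protein that repel one class of embryonic neuron can leave another evenly scattered. The second class gathers on stripes five times as concentrated. In both cases, the conspicuous responder says little about what the test misses.

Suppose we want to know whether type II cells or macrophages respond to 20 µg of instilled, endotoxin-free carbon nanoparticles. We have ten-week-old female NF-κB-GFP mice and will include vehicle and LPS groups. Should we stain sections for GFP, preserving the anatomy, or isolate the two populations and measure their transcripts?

LPS is the conspicuous responder's counterpart, and carbon the faint one's. After carbon, every cell type can be unstained in an inflamed lung, probably because staining is too insensitive. Sections would thus exclude real responders. Since the dose defines our question, improve detection, as with Chk1.

Choose isolation. Purify both populations at 12 hours, adding macrophages at 3 and 6 hours, with at least four independent preparations per group. Run qPCR for Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz, normalised to Actb and Hprt. A population responds if several targets rise reproducibly over its vehicle counterpart. No reporter signal is required.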